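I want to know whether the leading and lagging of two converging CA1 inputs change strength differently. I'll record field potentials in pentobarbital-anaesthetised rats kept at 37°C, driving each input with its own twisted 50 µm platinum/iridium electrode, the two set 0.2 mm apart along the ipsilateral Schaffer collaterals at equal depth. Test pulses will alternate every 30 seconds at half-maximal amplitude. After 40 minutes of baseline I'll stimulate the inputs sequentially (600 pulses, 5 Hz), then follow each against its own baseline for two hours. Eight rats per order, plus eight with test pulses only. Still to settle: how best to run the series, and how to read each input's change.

Reading each input against its own baseline requires the electrodes to recruit different axons. Schaffer collaterals run for long distances through stratum radiatum, so two electrodes 0.2 mm apart along their course, at equal depth, sit on much the same bundle. Half-maximal stimulation also plausibly reaches roughly a hundred micrometres or more from each tip. Slight overlap would merely dilute a difference, but this geometry makes substantial overlap likely.

Every shared synapse would be activated twice per pairing, serving as both leading and lagging input, unless the interval were short enough for refractoriness to suppress the second spike. Both test responses would then sample that same population and tend to change together, falsely suggesting that order does not matter. Stable baselines, reversed order and test-only rats would not reveal this.

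Independence can be tested before conditioning. A pulse to one electrode about 50 ms before the other should leave the second response essentially unchanged, in both directions, while paired pulses to either alone should facilitate. Weak simultaneous stimuli should also sum approximately linearly. Cross-facilitation or marked occlusion indicates shared fibres.

The series should therefore not run with this placement. Move one electrode to recruit a separate population, for example commissural fibres from contralateral CA3, and make demonstrated independence an entry criterion for each rat. Then interleave the three groups, counterbalance which pathway leads, and set the lag allowing for conduction times. Only then can each initial field EPSP slope, normalised to baseline and compared with test-only drift, give a meaningful leading-minus-lagging difference.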